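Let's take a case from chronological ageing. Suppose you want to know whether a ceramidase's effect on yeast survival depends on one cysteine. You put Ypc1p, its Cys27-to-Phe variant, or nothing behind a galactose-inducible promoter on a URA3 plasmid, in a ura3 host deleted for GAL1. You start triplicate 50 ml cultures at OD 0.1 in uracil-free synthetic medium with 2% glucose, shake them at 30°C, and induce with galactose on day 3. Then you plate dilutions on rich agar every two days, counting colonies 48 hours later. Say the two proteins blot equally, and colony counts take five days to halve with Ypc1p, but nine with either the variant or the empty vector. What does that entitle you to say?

The GAL1 promoter is repressed by glucose and switched on by galactose. By day 3 our cultures have used up their glucose, so the promoter can respond, and all three strains have done their growing without the extra protein. We might worry that adding galactose feeds the cells and restarts growth, which would confuse a survival measurement. But without Gal1p, the galactokinase, they cannot use it as food, while Gal3p still senses it and triggers induction. The empty-vector cultures receive the same sugar in any case. When we plate on rich glucose agar, the promoter shuts off again, so the colonies tell us how many cells remained able to divide.

Our counts halve in five days with Ypc1p and nine with empty vector, so the induced protein shortens survival. The variant also gives nine days, and the equal blots tell us that this is not because it failed to accumulate.

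Provided the triplicates agree, we can say that overexpressing Ypc1p shortens chronological survival under these conditions, cutting the halving time by about four days, and that replacing Cys27 with phenylalanine abolishes the detectable effect without lowering protein abundance. In that sense, the effect depends on Cys27. Whether the residue matters for catalysis or for holding the protein in its working shape is a further question, and we do not need to settle it to draw this conclusion.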